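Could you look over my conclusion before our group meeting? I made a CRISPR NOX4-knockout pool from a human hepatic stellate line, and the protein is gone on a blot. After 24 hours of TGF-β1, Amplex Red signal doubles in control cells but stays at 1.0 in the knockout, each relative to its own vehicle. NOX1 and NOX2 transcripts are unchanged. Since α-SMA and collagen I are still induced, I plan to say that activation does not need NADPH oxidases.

For now, say only that losing NOX4 was insufficient to block activation. That 1.0 could conceal more peroxide than your controls make at rest. NOX1 can sustain high basal output with unchanged expression while the shared subunit p22phox rises, although p22phox is not proven to be the cause.

1. Start by recalculating all four conditions as H₂O₂ / (mg protein × hours). Low, flat knockout rates indicate depletion. High, flat rates suggest another source.
2. Measure CYBA (p22phox), NOXO1, NOXA1, RAC1, the NOX2 partners and the remaining isoforms, and blot any changes. Keep NOX1 as a candidate.
3. If output is high, try about 2.5 µM diphenyleneiodonium, reading peroxide at 24 hours and markers at 48. Check viability, since it inhibits other flavoproteins.
4. Transfect the knockout with NOX1 siRNA, as a stable double knockout may be unobtainable. Both peroxide and marker induction must fall.
5. Before claiming redundancy, repeat with single and combined knockdowns in unedited cells and a second line.

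Findings differ between labs, so let these tests decide for your pool.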